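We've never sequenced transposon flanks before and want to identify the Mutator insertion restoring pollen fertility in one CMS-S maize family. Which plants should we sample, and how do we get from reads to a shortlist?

I'd sequence about 12 fertile plants and 12 sterile siblings, individually barcoded, plus both parents. Make that family by using a restored plant as the female with pollen from a non-restoring, normal-cytoplasm maintainer. CMS-S restoration acts in the pollen grain, so crossing the other way, onto a sterile tester, passes the restorer to essentially every offspring and leaves no sterile siblings to compare. It also selects for new restorer mutations, so an occasional fertile plant can lack the one you're after.

1. Grow 60 to 100 progeny from one ear, save leaf from each, and stain pollen with iodine. Expect half the plants to be sterile and half to have about 50% filled grains. If all are fully fertile, suspect a cytoplasmic reversion.

2. Use a published Mu flank protocol such as Mu-seq, ideally through a lab already running it. Paired 150-base reads at one to two million per plant are a generous start. Include a sample with a known insertion.

3. Keep reads containing the Mu end, trim Mu and adapter sequence with cutadapt, and align to B73 or W22, whichever is closer, with BWA or Bowtie2. Set ambiguous alignments aside for later.

4. Merge reads into insertion sites, pairing the two flanks by their 9-base target duplication. Tabulate normalized counts per site and plant. Inherited insertions give strong signals, whereas somatic ones usually give few reads.

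5. Shortlist sites present in nearly all fertile plants and absent from nearly all sterile ones, allowing one or two exceptions. Favor insertions in or near genes for mitochondrial proteins.

6. Genotype the remaining siblings by PCR, using a Mu primer with each flanking primer. If a fertile plant lacks a good candidate, recheck its pollen and PCR, then test whether its restorer is allelic to yours before dropping the candidate. Linked passengers can survive this genotyping, so confirm the gene with an independent allele, perhaps from UniformMu.

If nothing cosegregates, the restorer may be untagged, and the same DNA will serve for mapping with fertile and sterile pools. Keep the stock heterozygous, since many new restorers are homozygous lethal.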